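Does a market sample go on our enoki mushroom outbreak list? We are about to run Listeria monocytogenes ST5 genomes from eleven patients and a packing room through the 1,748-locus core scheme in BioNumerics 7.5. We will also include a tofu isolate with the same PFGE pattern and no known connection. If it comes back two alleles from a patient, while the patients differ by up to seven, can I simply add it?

Two alleles is not enough to add it. In ST5 with your setup, an unlinked PFGE match can sit nearer to outbreak isolates than some sit to one another. UPGMA can draw it into the outbreak clade, and a minimum spanning tree can obscure the distinction even with whole-genome MLST.

Ask which clade it occupies. Fill out the panel with roughly fifty packing room isolates, other unrelated PFGE matches and an ST5 outgroup. Run neighbor joining on summary or assembly-based core calls, with missing loci ignored pairwise. That can reveal a split UPGMA misses, whereas assembly-free calls alone can lose it again.

Next, confirm across the whole genome. Map reads to a closed outbreak genome, remove regions where any one genome has three or more variants within 1,000 bp, and build a maximum likelihood tree with bootstraps. List what distinguishes the tofu isolate from every clade member, and examine reads wherever the analyses disagree.

Request the tofu maker's supply records now, since even an isolate outside the clade can share an upstream supplier. Keep it off the list unless the whole-genome tree and traceback together support membership.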